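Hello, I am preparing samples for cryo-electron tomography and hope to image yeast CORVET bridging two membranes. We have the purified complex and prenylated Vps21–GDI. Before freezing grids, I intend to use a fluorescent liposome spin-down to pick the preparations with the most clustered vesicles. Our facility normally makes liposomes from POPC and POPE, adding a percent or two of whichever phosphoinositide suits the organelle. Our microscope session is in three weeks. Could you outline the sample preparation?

Start by ordering different lipids, since that choice will largely decide whether you have junctions to image. Yeast CORVET needs roughly 10 mol% PI3P to tether efficiently, well beyond your facility's usual supplement. Adding more to POPC/POPE is unlikely to help. Palmitoyl-oleoyl membranes support it poorly, perhaps because they pack too tightly, and even dilinoleoyl PC/PE is inadequate without the rest of the vacuole-mimic mixture.

I would proceed in this order.

1. **Prepare the full mixture.** Use the dilinoleoyl forms of PC at 37.6 mol%, PE at 18, PS at 4.4 and PA at 2. Complete it with long-chain PI3P at 10, soy PI at 18, ergosterol at 8, and diacylglycerol and fluorescent PE at 1 each.
2. **Size the vesicles.** Extrude them to 100 nm.
3. **Attach the Rab.** Supply one Vps21–GDI for every 1,000 lipids, and hold at 30 °C for 30 minutes in 20 mM EDTA and 1 mM GTP. Finish by adding 25 mM magnesium chloride.
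4. **Form the clusters.** Give 100 nM CORVET 10 minutes at 27 °C with 0.17 mM lipid. Include a tube lacking Rab and another with buffer replacing CORVET.
5. **Score an aliquot.** Pellet it for 5 minutes at 2,500 × g. Divide the supernatant fluorescence by the pre-spin fluorescence and subtract the result from one.
6. **Freeze unspun material.** Choose reactions that score clearly above both control tubes.

If clusters are scarce, verify the PI3P content and the supporting lipids first. HOPS with Ypt7 can show that your spin-down works, but it is too tolerant of composition to vouch for these membranes.

This recipe rests on little evidence, and the requirement could change if you use smaller vesicles or different protein concentrations for imaging. Repeat the spin-down after any such adjustment, ideally over a PI3P series reaching at least 10 mol%, with PC and PI3P always totaling 47.6.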